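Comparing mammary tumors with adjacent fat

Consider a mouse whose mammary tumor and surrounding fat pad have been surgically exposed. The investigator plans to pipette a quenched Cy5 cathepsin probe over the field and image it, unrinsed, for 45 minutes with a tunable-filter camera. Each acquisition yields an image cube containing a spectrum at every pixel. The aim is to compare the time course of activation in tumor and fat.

The essential step is to treat intact probe as a fluorophore in its own right. It emits despite its quencher, sometimes with a spectrum shifted from that of activated probe. A fit containing one dye spectrum assigns most of this light to activation, brightening the fat and weakening tumor contrast. First-frame subtraction cannot repair the error, because intact probe pools, drains and is used up.

Keep acquisition settings constant, for example 630 to 850 nm in 10 nm steps, and proceed as follows.

1. Acquire a cube before dosing. Extract the animal's autofluorescence and the spectrum of the empty stage.
2. Dose the field and a patch of skin, and sample the skin immediately for the intact spectrum. Cross-check it against probe in a tube. Tumor reacts too quickly to serve here.
3. Sample the tumor at maximal activation, usually near 30 minutes. This captures binding and optical effects that purified enzyme may miss.
4. Subtract the corresponding autofluorescence from both probe spectra.
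5. Hold the library fixed and fit each cube to I = a·Activated + u·Intact + b·Tissue + s·Stage, allowing no negative weights.
6. Sum a within each region and subtract its predose value. Divide by treated area, and by volume if doses differed, then plot against time.

Before interpreting the curves, scale both probe spectra to their peaks and confirm that they differ beyond replicate scatter. Skin should appear in the intact channel and show little activated signal while the tumor's climbs. Include an inhibitor control, since solvent and concentration also shift spectra. Analyze any rinsed fields separately, as washing can remove half the signal or more.

Evidence for the shift is limited, and the advantage over baseline subtraction has not been measured. Refit without the intact term to see how much it matters. If the spectra coincide or their weights trade off erratically, use one dye spectrum with baseline subtraction and the inhibitor control.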